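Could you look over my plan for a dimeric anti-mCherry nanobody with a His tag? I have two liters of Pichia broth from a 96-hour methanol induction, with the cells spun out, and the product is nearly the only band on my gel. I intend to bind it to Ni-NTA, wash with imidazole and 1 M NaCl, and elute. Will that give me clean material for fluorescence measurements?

It may give you an excellent gel and a yellow sample. Pichia grown this way produces a pigment that holds on to the protein, and neither of your washes will detach it. Replace the salt wash with the detergent LDAO (lauryldimethylamine N-oxide), which should cost you little nanobody. Don't substitute Triton X-100, which leaves the color behind.

Dialyze into PBS and load. Then, working in 20 mM Tris, 150 mM NaCl, pH 8.0, run 20 column volumes with 20 mM imidazole, **20 with 1% LDAO and 30 with no additive**. Elute with 300 mM imidazole.

Few constructs have been treated this way, so try small aliquots with and without LDAO first. Match their protein concentrations and record spectra against elution buffer. Any broad 400 nm hump should vanish, leaving baseline from 350 to 500 nm. If neither sample has one, skip the detergent. Compare mCherry binding too, and look for lost protein on a gel of the wash. Whether pigment would disturb your assay is unknown. If detergent would, measure what remains.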